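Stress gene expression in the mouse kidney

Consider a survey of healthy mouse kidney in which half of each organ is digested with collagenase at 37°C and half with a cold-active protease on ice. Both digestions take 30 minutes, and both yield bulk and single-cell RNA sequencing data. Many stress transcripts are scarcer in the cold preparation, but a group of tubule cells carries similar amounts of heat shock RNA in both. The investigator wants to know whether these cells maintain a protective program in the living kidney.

Label the RNA made during each digestion with 4-thiouridine, and compare it with RNA labeled in intact tissue. Chilled cells transcribe less, but they can still induce heat shock genes and respond to the cold itself. Anything induced equally by both protocols cancels out when they are compared, so the origin of the tubule signal is unresolved. Evidence on cold digestion is limited, and the effect must be measured in kidney.

1. Digest replicate samples at each temperature with 10 mM 4-thiouridine for about 30 minutes in the dark. This high dose is unsuitable for long incubations.
2. Run unlabeled digestions to establish background. Lower the dose if labeling alters expression.
3. Where feasible, label intact mice for the same time and homogenize their kidneys immediately, remembering that injection can cause stress.
4. Treat extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Fix single cells in 80% methanol and treat them with 10 mM iodoacetamide overnight at room temperature. Quench with DTT, prepare libraries, and sequence.
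5. Count T-to-C conversions, which mark incorporated label, at base quality 20 or higher. To exclude genetic variants in bulk data, mask sites with over 25% mismatches or fewer than ten reads.
6. Divide each gene's conversions by its total reference T bases sequenced. Flag rates at least five standard deviations above the mean across genes. High labeling confined to digests indicates induction, whereas high labeling in intact kidney too may reflect rapid turnover.
7. Remove single-cell molecules with at least two conversions, rebuild the counts, and recluster with identical settings. Vary that cutoff to test stability.

If the group merges with other tubule cells, preparation probably created it. Persistence is less conclusive, because labeling is incomplete and misses earlier stress, RNA degradation, and selective cell loss.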